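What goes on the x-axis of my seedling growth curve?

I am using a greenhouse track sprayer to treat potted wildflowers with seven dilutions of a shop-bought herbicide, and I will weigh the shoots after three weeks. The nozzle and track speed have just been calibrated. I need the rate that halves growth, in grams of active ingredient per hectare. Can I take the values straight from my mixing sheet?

Plot delivered rates, calculated as measured spray concentration (g/L) × measured deposit (L/ha). First have three portions of the herbicide assayed by validated chromatography against a certified standard, and mix from that result. Then analyse each stirred dilution and weigh sprayed collectors at plant height before, during and after each series.

Your sheet assumes the bottle's stated strength, which can be wrong by tens of percent in either direction. That shifts the whole curve, however well the sprayer is calibrated. How often this happens is uncertain, so check your bottle.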